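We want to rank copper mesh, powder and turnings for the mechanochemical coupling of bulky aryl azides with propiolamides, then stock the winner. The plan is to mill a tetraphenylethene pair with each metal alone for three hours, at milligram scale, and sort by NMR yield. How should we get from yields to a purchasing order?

Each yield reflects metal, additive and time together. If plain mesh gives Y at three hours, sodium ascorbate makes that roughly 3Y, perhaps by liberating Cu(I) from surface oxides. Eight hours with ascorbate gives upwards of 6Y.

The short screen preserves the ranking if every source shares those multipliers, which powder and turnings need not do. A rival scoring 2Y could therefore win undeservedly.

So run each source with and without 1.0 equivalent of ascorbate, quantifying against an internal standard at three and eight hours. Rank each by its best condition, and buy the leader.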